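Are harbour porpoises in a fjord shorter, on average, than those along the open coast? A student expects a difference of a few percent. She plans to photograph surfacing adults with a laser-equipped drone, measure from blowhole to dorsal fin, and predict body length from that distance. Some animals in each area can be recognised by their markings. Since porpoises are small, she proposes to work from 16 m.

Question 1. Will the closest images give the most sensitive comparison?

Not necessarily. For straight, stationary dolphins, laser-scaled lengths from a Micro Four Thirds camera and 25 mm lens scatter more at 16 m than at 40–50 m, plausibly because height errors are proportionally larger low down. Extra scatter makes a small population difference harder to detect.

Question 2. Should she simply climb to 45 m?

No. Even in dolphins, the advantage can reverse when a partial length is measured during surfacing, and fewer images may be usable. She also has another species.

Question 3. How should she choose?

She should make repeated passes over recognisable porpoises at 16, 30 and 45 m, and calculate each animal's standard deviation divided by its mean at each height. That measures scatter. To check bias only, she should photograph a floating bar of known length, matching the blowhole-to-fin span, on about ten separate hovers per height. She should then survey both populations at the height where the porpoise measurements repeat best and the bar's average error is acceptable.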